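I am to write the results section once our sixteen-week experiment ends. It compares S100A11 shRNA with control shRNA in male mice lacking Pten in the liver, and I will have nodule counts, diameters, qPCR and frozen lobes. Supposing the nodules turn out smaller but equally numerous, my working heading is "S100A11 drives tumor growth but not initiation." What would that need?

Sixteen weeks is well past the month this shRNA takes to lower S100A10 protein, a change qPCR won't show. Silencing S100A10 raises tumor number in fatty liver. If the partial loss does likewise, level counts would be hiding a benefit, whereas if it doesn't, my heading could stand.

I'll blot eight frozen livers per group for both proteins. Should S100A10 be low, I'll propose another hairpin, then restoration and an S100A10-only knockdown, since labs' findings diverge, particularly on steatosis. For the supposed result, my heading becomes "S100A11 shRNA treatment reduces tumor size."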